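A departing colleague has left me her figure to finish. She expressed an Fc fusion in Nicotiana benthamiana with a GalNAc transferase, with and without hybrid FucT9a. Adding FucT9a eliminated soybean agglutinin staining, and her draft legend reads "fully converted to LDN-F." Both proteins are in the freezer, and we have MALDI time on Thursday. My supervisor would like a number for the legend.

That legend claims more than the stain shows. The lectin also ignores antennae that lack GalNAc, and with FucT9a I expect a good deal of fucosylated terminal GlcNAc. How much forms on this carrier is unknown.

For Thursday I will prepare PNGase A-released, anthranilic acid-labeled glycans from both proteins, treating half of each with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together. In negative mode, m/z is about 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses.

The key comparison is 1860 against 1657, meaning single LDN-F against fucosylated GlcNAc on a xylosylated, fucosylated core. Any 1714 peak counts as LDN-F without core fucose only if it resists digestion, since LDN or two terminal GlcNAcs would be trimmed. That reasoning requires complete digestion of the control.

I will express each product as a fraction of the summed glycan signal after digestion and cross-check with an anti-LDN-F blot. The legend will give both approximate shares. It will not say whether GalNAc was never added or later removed, because neither is established.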